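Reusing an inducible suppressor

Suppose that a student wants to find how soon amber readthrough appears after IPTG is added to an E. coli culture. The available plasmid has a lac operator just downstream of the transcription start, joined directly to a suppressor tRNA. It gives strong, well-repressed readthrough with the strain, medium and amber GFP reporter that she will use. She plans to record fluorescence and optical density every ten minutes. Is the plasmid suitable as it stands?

Operator RNA at the 5′ end of a suppressor tRNA can eliminate its activity, despite the cell's ability to trim ordinary leaders with RNase P. This happens in E. coli with supP under the lactate-responsive LldR promoter, where a hammerhead ribozyme cutting immediately before the tRNA restores function. An untested design with a transcribed operator should therefore include the ribozyme.

The student's plasmid, however, already delivers strong readthrough and good repression under her own conditions. It evidently makes enough working tRNA, which is all that a ribozyme would be added to achieve. Rebuilding it would cost time and correct no fault.

The experiment proceeds in the ordinary way. She should split a growing culture, add IPTG to one half, and follow both halves alongside a reporter strain with no suppressor. At each time point, she divides blank-corrected fluorescence by blank-corrected optical density and subtracts the no-suppressor value. The point at which the induced and uninduced curves separate marks detectable readthrough, including the time GFP needs to mature. She should use the plasmid unchanged.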